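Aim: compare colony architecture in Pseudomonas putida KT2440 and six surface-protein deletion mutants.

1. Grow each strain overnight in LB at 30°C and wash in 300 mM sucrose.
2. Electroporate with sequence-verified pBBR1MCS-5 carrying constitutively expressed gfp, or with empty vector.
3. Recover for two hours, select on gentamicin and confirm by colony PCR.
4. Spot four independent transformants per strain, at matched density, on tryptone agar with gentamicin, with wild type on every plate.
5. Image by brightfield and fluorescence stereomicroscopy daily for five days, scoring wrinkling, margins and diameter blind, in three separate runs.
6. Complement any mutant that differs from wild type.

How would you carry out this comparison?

Colony architecture responds to growth rate and stress, so the main question is whether labeling could create differences that you would attribute to the deletions. The pBBR1 replicon is well suited to P. putida and has a moderate copy number. Constitutive GFP could impose some burden, but the empty-vector transformants will reveal any effect on brightfield morphology. Independent transformants also guard against a chance mutation picked up during selection.

Gentamicin deserves thought because aminoglycoside stress can alter biofilm behavior. Here, however, every strain carries the same drug-inactivating enzyme and grows on the same medium, with wild type on each plate. A deletion that severely disrupted the envelope might respond differently, but loss of a surface protein does not itself imply that. Keeping selection also limits plasmid loss, which could otherwise produce dark sectors over five days.

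Fluorescence could mislead in thick colonies, where light scatters and limited oxygen slows GFP maturation. That would matter if brightness were your measure of biomass, but wrinkling, margins and diameter are all visible by brightfield. KT2440 may also wrinkle only modestly on tryptone agar. In that case, margins and expansion remain informative, and a mutant resembling wild type would simply have no visible phenotype under these conditions.

Finally, a deletion could affect neighboring genes or be accompanied by a secondary mutation. Your complementation step addresses both possibilities. The sucrose wash and electroporation are unlikely to leave lasting physiological effects, since many generations separate them from the colonies you score.

I would carry out the comparison as planned. None of these risks is strong enough to justify a change, and I am fairly confident that a reproducible difference reversed by complementation would reflect that protein's contribution to colony architecture on this medium.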